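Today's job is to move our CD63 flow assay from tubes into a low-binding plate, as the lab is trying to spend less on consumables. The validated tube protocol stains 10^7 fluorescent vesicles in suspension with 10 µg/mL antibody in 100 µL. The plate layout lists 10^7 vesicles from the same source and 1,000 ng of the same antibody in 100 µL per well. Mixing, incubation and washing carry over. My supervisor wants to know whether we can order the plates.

First I compare the reactions themselves: 1,000 ng in 100 µL is 10 µg/mL, with 10^7 vesicles in both formats. CD63 positivity can fall about fourfold when the same number of vesicles is stained in a much smaller volume, and stronger antibody may fail to restore it. Here each well holds the full validated reaction, so that concern does not arise and I have no reason to reoptimize volume or input. I will order the plates and run our usual reference sample and isotype controls on the first one.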